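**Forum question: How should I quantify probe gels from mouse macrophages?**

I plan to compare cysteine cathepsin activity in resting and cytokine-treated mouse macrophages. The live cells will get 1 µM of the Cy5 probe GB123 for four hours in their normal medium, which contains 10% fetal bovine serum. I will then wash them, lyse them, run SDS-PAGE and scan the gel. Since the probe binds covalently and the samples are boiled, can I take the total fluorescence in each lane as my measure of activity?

**Best answer**

Measure the cathepsin bands one at a time, because a lane total can include signal that has nothing to do with enzyme activity.

In human glioblastoma cells grown in serum, GB123 gives a strong band near 66 kDa in addition to cathepsins B and L. So does GB125, an analog with a nonreactive amide in place of the reactive warhead. The protein appears to be serum albumin. Its labeling needs no warhead and still survives a denaturing gel, so SDS-PAGE does not guarantee that all remaining fluorescence reports activity. That is the behavior in glioblastoma cultures, and your own control lanes will show whether macrophages share it.

1. Set up matched wells for resting and treated cells. Label one set with GB123 and another with GB125, using the same concentration, time, medium and washes.
2. Pretreat a further set with a cathepsin inhibitor before adding GB123.
3. Load equal amounts of protein, run the samples side by side with a molecular weight marker, and scan them together.
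4. Exclude any band that is strong with both GB123 and GB125. A 66 kDa band in the control lane does not by itself mean that you mixed up the tubes.
5. Find the cathepsin bands, which run well below 66 kDa and disappear after inhibitor pretreatment.
6. Quantify each of those bands separately and compare it between resting and treated cells.

Steps 4 and 6 matter most, since including a strong background band inflates the apparent activity.

If you mainly care about cathepsin L, you can reduce the background with the quenched probe GB119, which stays dim until it reacts. In the glioblastoma cells it leaves only a weak 66 kDa band, but it labels little or no cathepsin B in culture. For a survey that covers both enzymes, keep GB123 and report a value for each cathepsin band.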